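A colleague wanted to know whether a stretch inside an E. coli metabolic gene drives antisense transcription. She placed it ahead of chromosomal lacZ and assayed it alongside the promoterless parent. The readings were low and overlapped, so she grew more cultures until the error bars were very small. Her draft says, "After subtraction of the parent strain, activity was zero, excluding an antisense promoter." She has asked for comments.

The draft should say "weak activity unresolved." Inserting DNA can lower a reporter's background, for example by reducing read-through, so a working promoter may merely restore the parent's reading. Her extra cultures only sharpened a comparison with a potentially wrong zero. She needs the identical fragment with every candidate promoter disabled by a −10 point mutation, such as A to T at −11 for sigma-70. She should assay both versions together and subtract the mutant mean from the intact mean. If mutation reproducibly lowers expression, the fragment is active, whatever the parent reads.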